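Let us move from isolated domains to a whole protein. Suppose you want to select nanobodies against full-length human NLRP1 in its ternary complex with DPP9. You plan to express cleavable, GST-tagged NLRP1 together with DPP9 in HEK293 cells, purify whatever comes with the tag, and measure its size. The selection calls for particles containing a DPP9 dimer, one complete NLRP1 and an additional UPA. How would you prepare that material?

Most of you would let NLRP1's self-cleavage provide the extra UPA. Consider what happens with the isolated human FIIND, carrying M1184V, in Sf9 cells. It cleaves, it pulls down DPP9, and the two coelute. Yet SEC–MALS shows essentially DPP9 dimer alone, because free UPA is limiting. Supply UPA separately and you get a complex of roughly 250 kDa that survives the measurement.

Whether cleavable full-length protein or a mammalian host needs this help is unsettled. Immobilized full-length NLRP1 binds DPP9 over ten times more tightly by SPR than monomeric FIIND does, possibly helped by avidity, so don't assume the weak binding carries over. But tight binding doesn't tell you that a second UPA is present. Start with added UPA.

First, fuse SUMO directly to UPA at residue 1213, so that the cells' proteases can uncover its native N-terminus. Second, coexpress that fusion with DPP9 and your NLRP1, using a TEV-cleavable GST tag. Prefer M1184V if the project allows it, since it keeps the isolated FIIND almost entirely monomeric. Third, capture on glutathione resin, cleave with TEV and run gel filtration. Shared fractions at this stage do not prove ternary assembly.

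Fourth, reinject the complex fractions for SEC–MALS, starting with 50 µl at 0.5–1.0 mg/ml on Superose 6. Around 200 kDa means DPP9 alone. Calculate your target from your own constructs, because full-length NLRP1 will put it well above 250 kDa. One UPA is a small share of that total, so confirm the composition as well.

Fifth, because laboratories do not all see the same outcome, run a small preparation without SUMO–UPA alongside and measure it in the same way. Unless it also yields the heavier species with the right components, select your nanobodies against the material made with added UPA.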